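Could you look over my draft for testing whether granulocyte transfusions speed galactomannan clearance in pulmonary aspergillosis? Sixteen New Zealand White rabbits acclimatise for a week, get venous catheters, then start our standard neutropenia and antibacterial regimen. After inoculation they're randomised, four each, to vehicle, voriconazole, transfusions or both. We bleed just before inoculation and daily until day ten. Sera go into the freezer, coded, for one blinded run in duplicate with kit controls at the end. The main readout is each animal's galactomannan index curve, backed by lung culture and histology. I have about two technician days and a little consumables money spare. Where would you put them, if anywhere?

Galactomannan is meant to travel from hyphae in the lung into blood, then be cleared by the liver, kidneys and phagocytes. But the assay cannot tell where its antigen came from. What else could put it in these rabbits?

Plant-based feed and hay can carry reactive material, and cytotoxic injury to the gut may let more of it across. Some antibacterials and infusion fluids can also react. The transfusions add another route, through donor plasma and processing solutions, and that route exists only in the arms whose clearance you want to measure.

Doesn't the pre-inoculation bleed cover this? It records background from the diet and regimen, but you will read it only after all sixteen animals are finished. If that background is high or variable, subtraction may not recover the curves, because the index is not linear across its range. That bleed also precedes any transfusion. Kit controls establish that the plate worked and say nothing about either source.

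Further along, freezing and a single coded run are reasonable, since storage is short and batching limits assay variation. Duplicates already address pipetting error. Culture and histology will help relate antigen to fungal burden, but cannot reconstruct an obscured daily curve. Four animals per arm limits precision, though two technician days would hardly buy a meaningful increase.

So the best use of the spare effort is to learn about background while you can still act on it. It remains a risk rather than a known fault, but it is cheap to test and could cost you the main readout.

I would run one early plate before inoculating, using sera from these rabbits once they are on the regimen, alongside the injectables and supernatant from a trial granulocyte preparation. If everything is comfortably negative, proceed unchanged. If an infused material reacts, replace it or wash the cells. If the sera react, hold inoculation, change the implicated drug or otherwise the feed and bedding, and start once baselines are low.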